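A strong peptide band on a detergent gel can come from a reactor sample that shows almost nothing by chromatography. E. coli with weakened outer membranes shed vesicles, which probably protect the peptide from the acid extraction used before the column. Free peptide added as a control assays normally.

Kidney imaging offers similar false comfort. Calcium dye placed under the organ's capsule fills proximal tubules while collecting ducts stay dark, probably for lack of access. In both settings, success with an exposed target says little about a sheltered one.

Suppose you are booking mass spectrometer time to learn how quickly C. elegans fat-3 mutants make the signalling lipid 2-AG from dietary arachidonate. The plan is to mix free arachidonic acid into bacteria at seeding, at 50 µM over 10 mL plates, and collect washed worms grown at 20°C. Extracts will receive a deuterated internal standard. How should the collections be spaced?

Any timetable presumes that material supplied outside reaches the machinery within. Where passage is restricted, the process under study looks slow or absent. The precursor here is like the acid or dye, and the worm's enzymes are the sheltered target. Your standard, like the added peptide, bypasses the barrier. You could therefore mistake poor uptake for slow synthesis.

Harsher extraction cannot recover product that was never made, so address the feeding. Methyl arachidonate restores 2-AG in these mutants. At 50 µM it also reduces daf-7;fat-3 dauer formation where the free acid fails, presumably because it permeates better. The timing needs a pilot.

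1. Dissolve the methyl ester at 100 mM in ethanol.
2. Mix 5 µL into each plate's bacteria just before seeding, with ethanol alone for controls.
3. Measure arachidonate and 2-AG in washed worms at a few widely separated times.
4. Once delivery is confirmed, concentrate collections where 2-AG rises in the ester-fed animals.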